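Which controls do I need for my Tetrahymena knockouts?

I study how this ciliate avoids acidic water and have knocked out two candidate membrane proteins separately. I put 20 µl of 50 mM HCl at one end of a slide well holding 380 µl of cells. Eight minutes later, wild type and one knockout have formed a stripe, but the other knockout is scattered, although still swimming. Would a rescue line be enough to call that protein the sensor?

Best answer: No, because rescue ties the stripe to the gene without showing what the stripe measures. Your acid mixes to 50 × 20/400 = 2.5 mM, which can greatly lower the pH of weakly buffered medium. Titrate fresh and spent medium to find out. A knockout that behaves oddly after minutes in acid might still avoid a gradient perfectly well.

Watch the immediate response while the well's overall pH stays put. Let a microinjection needle leak acid continuously, too gently to push cells, and film from five seconds before insertion until 30 seconds afterward. Bacterial settings of 25–100 mM HCl at 0.4 pl/min are only a starting point, so tune the dose and field size on wild type.

Plot nearby swimmers as a percentage of their mean preinsertion number, and compare time courses from at least three movies per line. Make the double knockout too, since either protein could mask loss of the other.

The evidence for misleading bands comes from one bacterial species, so your movies must settle whether this applies to ciliates.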